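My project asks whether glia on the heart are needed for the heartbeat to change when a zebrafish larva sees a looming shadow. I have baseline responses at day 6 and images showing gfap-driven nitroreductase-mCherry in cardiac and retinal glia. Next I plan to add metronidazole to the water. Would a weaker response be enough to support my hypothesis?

You could mistake impaired vision for a cardiac defect, because waterborne drug also kills retinal glia. Inject metronidazole into the caudal vein instead, at 3 to 5 days, with vehicle-injected siblings as controls. Neither whole-body dilution nor neural permeability rules this out: the bolus passes through the heart first, and the eye may receive too little for ablation. Titrate until day 6 cardiac mCherry falls while retinal signal holds. Subtle retinal damage has not been excluded, so confirm that larvae still see the shadow before interpreting their heartbeats.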